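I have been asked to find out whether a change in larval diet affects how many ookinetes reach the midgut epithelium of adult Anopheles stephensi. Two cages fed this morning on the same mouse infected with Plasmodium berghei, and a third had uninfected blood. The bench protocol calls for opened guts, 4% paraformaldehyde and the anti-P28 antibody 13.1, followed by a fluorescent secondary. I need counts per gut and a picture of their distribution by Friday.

My first thought is whether the antibody will still see its target after fixation. That problem arises with Plasmodium falciparum and the Pfs25 clone 32F71, which apparently misses paraformaldehyde-fixed ookinetes and can make infected guts look empty. But I have P. berghei and 13.1, a pairing routinely used on aldehyde-fixed sheets. I have no reason to cut serial sections or work unfixed, so I will follow the bench protocol.

1. I will keep only engorged females, hold all cages under the same conditions and dissect at about 24 hours, alternating between cages so that timing does not favour either diet.
2. I will open each gut in cold PBS and remove the bloodmeal and peritrophic matrix, so that luminal parasites do not inflate my counts.
3. I will fix the sheets in 4% paraformaldehyde for the protocol's usual time and wash them in PBS.
4. I will block and permeabilise with BSA and Triton X-100, then incubate with 13.1 at our working dilution overnight in the cold.
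5. After washing, I will add the anti-mouse secondary, wash again, counterstain the nuclei and mount the sheets flat in a known orientation.
6. I will process uninfected guts and a few without primary antibody alongside them to judge background.
7. With the slides coded, I will image through the full thickness of each sheet, count every P28-positive ookinete once and mark its position. Torn sheets with missing tissue will be excluded before decoding.

For Friday I will plot every gut's count, including zeros, and give prevalence and median for each diet with the maps. An intact blank sheet among well-stained ones is an ordinary zero. Since this is one feed with one cage per diet, I will call any difference preliminary and repeat it with independently reared batches.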